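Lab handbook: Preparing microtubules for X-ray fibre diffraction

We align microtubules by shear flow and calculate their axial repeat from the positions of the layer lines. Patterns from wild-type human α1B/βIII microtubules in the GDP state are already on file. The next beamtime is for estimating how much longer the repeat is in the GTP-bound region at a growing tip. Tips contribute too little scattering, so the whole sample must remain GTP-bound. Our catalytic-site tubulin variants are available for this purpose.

The usual choice is pure αE254Q, because it changes the protein least. Its lattice, however, assembles too fast, bends, often has 12 protofilaments and expands only about half as much as the best cap mimic. Diffraction would measure that misleading spacing very precisely.

1. Combine 2 µM αE254Q with 8 µM αE254N in 1 mM GTP. Mixing probably interrupts the repeated perturbation that either mutant imposes alone. Q must be the minority, because curved growth returns above 30%.
2. In the beamline buffer, film seeded growth with about 40 nM fluorescent EB3 at constant total tubulin. Test closely spaced fractions from 5–30% Q, both pure mutants and matching recombinant wild type, because the best ratio may shift with buffer.
3. Select the fraction with wild-type plus-end speed, straight growth and even decoration. Interpolate with a saturating exponential, since the response is nonlinear.
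4. Run a concentration series and fit v = (8 nm/13)(kon·C − koff), since agreement at one concentration C could be accidental. At 30 °C, kon should be around the wild-type 4 per µM per second.
5. Compare nucleation with wild type, using the slope of inverse time to 10% of maximal turbidity against concentration. Also require similar persistence length and mainly 13 protofilaments in glycerol-free buffer. These properties were not tuned, so they provide independent evidence.
6. Analyse pellets by mass spectrometry against known mixtures, because the incorporated ratio could differ from the pipetted one.
7. Collect diffraction without EB3, which changes the spacing. Expect roughly 1.7 Å of expansion per dimer, where pure Q would give about 0.8 Å.
8. Cross-check with an unsymmetrized cryo-EM reconstruction of undecorated, 13-protofilament microtubules, because diffraction averages over all the lattice types present.
9. Record the result as a mimic's spacing, since the native cap has no high-resolution structure.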